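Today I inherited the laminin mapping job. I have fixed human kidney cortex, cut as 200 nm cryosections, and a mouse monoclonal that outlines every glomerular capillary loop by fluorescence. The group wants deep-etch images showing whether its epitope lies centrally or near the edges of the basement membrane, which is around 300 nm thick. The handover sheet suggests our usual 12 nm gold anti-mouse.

My first concern is getting enough particles to see a distribution. Fluorescence tells me the primary binds, but a bulky gold conjugate may barely enter this cross-linked matrix. I will plan three layers from the outset: mouse primary, unconjugated goat anti-mouse IgG, and 12 nm gold anti-goat. The middle antibody may get further in and present more sites for gold.

That rules out goat serum, so I will block with 2% IgG-free BSA. After the overnight primary at 4°C, I will try the bridge for two to three hours at our fluorescent secondary's concentration, then gold at 1:15 for two hours. I will wash after every layer and finish with 2% glutaraldehyde.

Can I afford up to 10–15 nm more linkage? For center versus edge I can, although positions 10–20 nm apart will be beyond me.

The benefit rests on qualitative evidence for one other protein, so I will run the handover protocol alongside, include no-primary and no-bridge sections, and count particles per micrometer of membrane.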